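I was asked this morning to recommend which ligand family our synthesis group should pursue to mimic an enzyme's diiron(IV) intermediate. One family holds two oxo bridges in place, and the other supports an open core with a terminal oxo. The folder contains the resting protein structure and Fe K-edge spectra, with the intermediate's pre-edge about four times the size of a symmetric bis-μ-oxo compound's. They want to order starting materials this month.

My recommendation depends on the enzyme's topology, and I don't know that yet. I am tempted by the terminal oxo, but a closed core with short bridge bonds at one iron and long ones at the other can gain roughly fourfold in calculated area. That overlaps open cores, so all I can infer is a strongly noncentrosymmetric iron. More computed areas won't break the tie.

I'll request EXAFS and Mössbauer spectra before anyone orders. Meanwhile, I'll build symmetric closed, distorted closed, and open models in the protein, with different protonation and hydrogen bonding. These will also check my rough numbers, which have little modeling behind them.

If the irons sit at least 3.2 Å apart and give one narrow doublet, I'll recommend the open family. If they sit near 2.8–3.0 Å with very different isomer shifts, we need a closed scaffold that allows unequal sites. Two doublets alone won't persuade me, since open cores can give those. I'll commit once a single model fits the distance, the Mössbauer spectrum, and the pre-edge together.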